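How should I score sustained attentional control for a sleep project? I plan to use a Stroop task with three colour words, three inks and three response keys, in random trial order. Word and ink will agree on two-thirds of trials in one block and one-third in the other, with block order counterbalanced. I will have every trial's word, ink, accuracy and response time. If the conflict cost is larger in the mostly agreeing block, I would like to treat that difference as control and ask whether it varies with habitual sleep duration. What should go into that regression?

**Best answer:** First establish what your score measures. Responses are faster when a word requires the same key as at its last occurrence. In first blocks of the three-colour keypress Stroop task, adjusting for this removes the block difference, whereas adjusting for previous-trial congruency removes only about half. Other labs' findings are mixed, so test it on your data.

1. Before any exclusions, find each word's last occurrence within participant and block, however far back. Code `match` as +0.5 for the same required key and −0.5 otherwise.
2. Drop first appearances and trials with an error on the current trial, previous trial or last occurrence.
3. If block order changes the effect, you can keep only first blocks. That halves your data and leaves a between-person comparison, without individual difference scores.
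4. Fit a multilevel response-time model with `congruency * block_type`, with and without `match`, on identical trials.
5. Add previous-trial response repetition, and estimate `match` separately at lags of 1, 2, and 3 or more trials, since immediate repeats could inflate a pooled adjustment.

If the interaction stays near zero with a narrow interval, report that recent word history can account for it, and don't call the score control. If part remains, report it and use separate words with equal congruency proportions across blocks to distinguish control from learned pairings. If little changes, report both models and keep the unadjusted estimate.

**Comment:** Why are matches faster, though? Would the reason change your advice?

**Reply:** The reason is unsettled. The word might retrieve its latest response, or a repeated word-colour pair might simply be easier to process. The advice holds either way, because your design distributes matches unevenly, and a 40 ms benefit would by itself create a 20 ms block difference. Fit both models before bringing in sleep duration.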